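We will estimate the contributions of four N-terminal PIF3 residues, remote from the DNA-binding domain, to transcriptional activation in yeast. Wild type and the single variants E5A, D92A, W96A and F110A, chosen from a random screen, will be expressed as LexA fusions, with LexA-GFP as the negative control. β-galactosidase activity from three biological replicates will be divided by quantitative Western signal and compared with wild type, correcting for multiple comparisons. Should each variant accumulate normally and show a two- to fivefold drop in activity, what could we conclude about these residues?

Alanine substitution is most simply interpreted in a folded protein, where removing one side chain leaves the structure intact and weakens a defined contact. The PIF3 N terminus is probably largely disordered, and activation regions of this kind often work through several weak, interchangeable contacts. That could conceal the effect of a single substitution, but it would not manufacture a two- to fivefold loss. Acidic and aromatic residues are also just the kinds that such regions commonly depend on. Disorder therefore limits claims about a particular binding interface without undermining the measured contributions.

The LexA assay itself relies on activation being separable from DNA binding, a property established with modular transcription factors. PIF3 suits that assumption, since these residues lie far from its DNA-binding domain and LexA supplies operator recognition. A mutant could still reach the nucleus or operator less efficiently, which a total-protein Western would miss. However, that would require each of four substitutions outside the DNA-binding machinery to reduce occupancy substantially while leaving abundance intact, which is much less likely than weakened activation.

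Dividing by Western signal assumes that reporter output scales with protein abundance. This could mislead if expression differed greatly, particularly with saturated operators. Here the variants accumulate normally, so the correction is small and cannot account for the drop.

Provided the differences survive the planned correction, the supported conclusion is that E5, D92, W96 and F110 each contribute to PIF3 transcriptional activation and are needed for full activity in this yeast assay. Each alanine variant retains about 20 to 50% of wild-type activity per unit protein, so reduced accumulation does not explain the defect. The pattern is consistent with acidic and hydrophobic activation elements in the N terminus. The individual losses should not be added as shares of total activity, and direct coactivator contact or an equivalent role in plants would require separate evidence.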